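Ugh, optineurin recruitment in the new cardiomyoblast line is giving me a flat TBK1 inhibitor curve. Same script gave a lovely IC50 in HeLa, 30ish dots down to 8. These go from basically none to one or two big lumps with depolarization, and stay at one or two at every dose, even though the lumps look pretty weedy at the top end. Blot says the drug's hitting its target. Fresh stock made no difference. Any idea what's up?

My bet is that the drug is working and the count can't see it. In HeLa, optineurin sits on many separate mitochondria, so less recruitment means fewer dots. Your new line probably gathers its depolarized mitochondria into one or two clusters, and a weedy lump still counts as one object. The blot and the fading both fit that.

Reanalyze the images you already have for total lump area per cell and mean lump intensity divided by that of the same cell's remaining cytoplasm, after subtracting background. These capture shrinking and dimming. Cells without lumps have zero area and no ratio, so report their frequency too. You can also sum the intensity inside the lumps and divide by the whole-cell total. Use one threshold across all doses, and check that the script isn't rescaling each image or rejecting large objects. If you have a mitochondrial channel, add optineurin intensity inside that mask relative to the cytosol, since it doesn't depend on detecting faint lumps.

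Choose your readout on untreated and depolarized wells first, then check the top dose and fit the full curve. Check cell numbers for toxicity. Look for saturated pixels too, because clipping in the bright lumps will hide a drop and would mean reimaging at a shorter exposure. The IC50 needn't match HeLa's.

If area and intensity fall only modestly, recruitment may depend less on TBK1 in this line or at this time point. TBK1 strengthens optineurin's binding to ubiquitin, but some binding happens without it, so inhibited cells can catch up. Run vehicle and top dose at about 15, 30, 60 and 120 minutes after depolarization, and pick the earliest time with a solid signal. You may also catch separate dots before they cluster.

Include TOM20 or HSP60 in that run to confirm that the lumps are mitochondrial, and to distinguish less optineurin per cluster from smaller clusters. If the window is still too narrow, phospho-Ser177 optineurin relative to total across the doses is a good fallback for potency.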